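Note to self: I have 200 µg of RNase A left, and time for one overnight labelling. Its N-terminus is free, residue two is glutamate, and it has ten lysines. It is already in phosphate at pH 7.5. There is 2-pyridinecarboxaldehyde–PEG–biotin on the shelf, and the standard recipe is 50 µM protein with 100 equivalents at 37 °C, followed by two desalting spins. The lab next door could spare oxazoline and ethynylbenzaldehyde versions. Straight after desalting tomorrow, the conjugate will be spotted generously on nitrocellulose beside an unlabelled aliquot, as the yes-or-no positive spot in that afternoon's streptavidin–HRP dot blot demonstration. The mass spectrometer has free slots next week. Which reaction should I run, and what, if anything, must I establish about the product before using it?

Your 200 µg of RNase A is about 15 nanomoles, giving roughly 290 µl at 50 µM, with the reagent at 5 mM. All the product has to do is stick to nitrocellulose and bind streptavidin tomorrow afternoon. The reagent on your shelf is the obvious choice.

If the spot came out blank after a properly run reaction, the likeliest chemical explanation would be that the label had come off. The N-terminal imidazolidinone forms reversibly, and removing excess aldehyde allows it to decay. However, I would expect substantial loss to take many hours to days in warm solution, whereas you will spot immediately and develop that afternoon. A microgram of protein is about 70 picomoles, so even a few percent carrying biotin should give a strong signal. Borrowing another chemistry for greater stability would stake your remaining protein on different conditions for little benefit.

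Could it fail to label in the first place? The N-terminus is free, residue two is not the proline that would prevent ring closure, and phosphate contributes no competing amine. The ten lysines should form only transient imines, and any biotin that did remain on them would simply add to your signal.

Leftover free reagent is also a small concern. Two spins should remove most of it, and a small PEG–biotin should largely wash off the membrane before streptavidin arrives. The unlabelled spot will reveal whether the protein itself produces background. Neither the exact yield nor the attachment site affects a yes-or-no demonstration, and next week's spectrum would describe an aged sample anyway.

Run the standard 2-pyridinecarboxaldehyde reaction overnight at 37 °C, desalt twice and spot it. Just set aside the unlabelled aliquot before adding reagent, and make sure the columns have a cutoff suitable for a 13.7 kDa protein. You need establish nothing further about the product beforehand, and I would be very surprised if it failed to give a clear positive.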